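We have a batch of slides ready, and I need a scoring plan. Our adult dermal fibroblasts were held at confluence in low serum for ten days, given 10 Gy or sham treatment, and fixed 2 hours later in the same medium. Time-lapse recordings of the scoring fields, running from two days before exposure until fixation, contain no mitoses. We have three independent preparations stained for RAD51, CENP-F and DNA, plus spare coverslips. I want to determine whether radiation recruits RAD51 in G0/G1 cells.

A straightforward comparison of irradiated and sham cells will answer this. In a growing culture, cells irradiated in G2 or mitosis can divide before fixation and bring their damage into the G1 count, which calls for a parallel culture with mitosis blocked. Your recordings show that nothing divided, so none of the nuclei you score can be such a daughter. Go ahead with the slides you have, without nocodazole.

1. Code the slides so that the scorer does not know the treatment. Image the recorded fields with identical settings, avoiding saturated pixels.
2. Outline nuclei using the DNA stain, and reject overlapping or fragmented ones. Keep those with 2N DNA and no CENP-F. Leave out borderline nuclei and any with 4N DNA.
3. Fix your definitions of a focus and a positive nucleus before decoding, and apply them to every slide.
4. Score about 200 eligible nuclei per condition in each preparation. Record the fraction that is RAD51-positive. Where foci are too crowded to count, also record total focus area multiplied by mean focus intensity for each nucleus.
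5. Calculate irradiated minus sham within each preparation. Report all three differences with their mean and spread, treating the preparation as the replicate.
6. Stain spare coverslips for gamma-H2AX to confirm that damage was delivered, and for RPA to look for the resected DNA on which RAD51 loads.
7. Check your RAD51 antibody on an irradiated, proliferating culture, where S/G2 nuclei should show foci. This makes a negative result interpretable.

A reproducible increase over sham supports recruitment in cells that were in G0/G1 when irradiated, although it does not show that recombination was completed. If there is no increase, report that recruitment was undetectable at this dose and time. In either case, describe the cells as quiescent, since resting fibroblasts express little RAD51 and may behave differently from cycling G1 cells.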